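A band running too high on a gel can reveal that a small antibody has gained several lipid anchors instead of one. The reducing agent meant to expose a single attachment point has, in excess, probably exposed others. As often happens, more of a necessary ingredient gives less of the desired product.

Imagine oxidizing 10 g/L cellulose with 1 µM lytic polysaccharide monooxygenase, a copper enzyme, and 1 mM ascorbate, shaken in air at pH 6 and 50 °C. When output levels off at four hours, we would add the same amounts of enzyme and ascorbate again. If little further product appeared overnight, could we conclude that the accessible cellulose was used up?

That inference trusts the most forceful treatment to be the most productive, although excess can feed a competing reaction. Ascorbate is this experiment's reducing agent, though its harm probably comes by another route, through peroxide that disables the enzyme. We could end up blaming perfectly usable cellulose for a rescue we had spoiled.

Even after four warm hours in air, such mixtures can hold enough ascorbate and cellulose for fresh enzyme alone to resume work, while replenishing ascorbate can lower the yield. Before concluding anything, split the stalled mixture five ways: enzyme, ascorbate, both, cellulose plus ascorbate, and nothing. Use the original doses and wait 20 hours. If enzyme alone restores production and the enzyme-free additions don't, attribute the plateau to inactivated enzyme.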